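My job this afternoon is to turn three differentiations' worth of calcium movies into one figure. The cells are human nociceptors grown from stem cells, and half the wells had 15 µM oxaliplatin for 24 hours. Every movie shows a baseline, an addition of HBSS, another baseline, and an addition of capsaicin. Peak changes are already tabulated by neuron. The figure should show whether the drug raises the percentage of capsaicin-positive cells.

Buffer additions are mechanical stimuli, and oxaliplatin-treated nociceptors can answer them with real calcium rises. If I treat those as noise, I'll set the bar so high that sensitization could vanish or appear reversed.

So I first need a fixed maximum, C, lying above pooled untreated HBSS noise and under convincing capsaicin peaks. A neuron is positive if its capsaicin change beats the lower of C and its well's HBSS mean + 3 SD. A second panel will show HBSS responses exceeding C, so mechanical sensitivity stays visible. I'll also check that nearby choices of C agree.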